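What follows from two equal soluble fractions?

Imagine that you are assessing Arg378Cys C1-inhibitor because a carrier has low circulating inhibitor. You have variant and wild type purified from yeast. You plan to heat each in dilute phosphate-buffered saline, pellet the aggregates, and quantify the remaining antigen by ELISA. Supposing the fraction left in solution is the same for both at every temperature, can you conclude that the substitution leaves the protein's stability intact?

Begin with what each point measures.

1. Heating converts some protein into aggregates, the spin removes those that sediment, and the ELISA detects the antigen left. Call that amount A(p, T, m), for protein p, temperature T and medium m.

2. To allow for differences in input and antibody recognition, divide by a matched cold sample: S(p, T, m) = A(p, T, m) / A(p, 4 °C, m).

3. The variant's deficit is then D(T, m) = S(wild type, T, m) − S(variant, T, m). Your supposed result is that D(T, buffer) is about zero.

4. Stability and aggregation depend on the medium, and nothing requires a change of medium to affect both proteins equally. A zero in buffer therefore does not fix D elsewhere. Indeed, this variant can match wild type in buffer and be less heat-stable in 30% Ficoll.

5. The second value of D must be measured, which takes four series. Prepare both proteins at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol, each with and without 30% Ficoll. Give them two hours at each temperature, followed by 20 minutes at 10,000 × g.

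6. A also depends on pelleting and detection. Ficoll slows the first and may affect the second, so try equalising it across all samples before the spin. If D exceeds replicate scatter only in Ficoll, confirm the difference by native PAGE.

7. A positive D does not identify a cause. Crowding might favour association, or Ficoll or its trace oxidants might encourage cross-linking of the new cysteine. Look for cross-links on a non-reducing gel, and measure D in dextran and sucrose. A deficit in dextran but not sucrose favours crowding. One unique to Ficoll, or present in sucrose too, points to a solute effect. Neither establishes importance in cells.

Report your match as holding in dilute buffer only and, given the carrier's deficiency, run all four series before judging the variant's stability.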